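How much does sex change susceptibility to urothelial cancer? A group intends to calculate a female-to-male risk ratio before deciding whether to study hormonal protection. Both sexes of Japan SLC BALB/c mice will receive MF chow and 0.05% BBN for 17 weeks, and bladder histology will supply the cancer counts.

Count cancers in both renal pelves and both whole ureters as well as the bladder, including in mice that die early.

Bladder incidence equals total urothelial incidence multiplied by the share of affected mice with bladder involvement. Therefore:

Bladder risk ratio = total risk ratio × (female share / male share).

The shares don't cancel. Males develop bladder tumors, whereas these females on MF mainly develop invasive upper tract cancer, making their share less than a quarter. Females would look falsely protected. Base the hormone decision on cancer at any urothelial site, reporting each site separately too.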